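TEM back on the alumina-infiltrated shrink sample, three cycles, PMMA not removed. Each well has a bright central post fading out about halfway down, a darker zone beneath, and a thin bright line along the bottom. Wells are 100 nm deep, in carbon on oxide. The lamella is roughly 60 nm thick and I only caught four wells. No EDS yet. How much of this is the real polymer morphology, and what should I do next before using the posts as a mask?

My best bet is that it's largely real, assuming this is dark-field STEM, where alumina is bright. It suggests a PMMA cylinder ending above a PS plug, with a thin PMMA wetting layer on the floor. Even a styrene-rich brush can leave oxide PMMA-wetting while making carbon PS-wetting. PMMA blocks then coat the floor, and their attached PS blocks pile up beneath the cylinder. That plug would block transfer, so don't rely on the posts yet.

The main alternative is sectioning, since a 60 nm lamella can clip an off-center or leaning cylinder. The same fade depth in all four wells argues against that. Incomplete infiltration is less likely if the bottom line is alumina, because precursor evidently got there, although that line could be growth on the oxide itself. If the images are bright-field, bright means less dense, so check for voids or beam-damaged PMMA first.

Start with an aluminum EDS map and tilts of about 20 degrees each way on this lamella. Then infiltrate a sister piece with exposure and purge times tripled. Longer posts point to diffusion limits, while unchanged ones support a plug. Oxygen etch another piece and inspect a cleave across dozens of wells, since unanchored posts may fall or stand on polymer pedestals.

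To check wetting, anneal lamellar PS-b-PMMA, 1.25 periods thick, on carbon and oxide coupons treated like your wells. Islands indicate PS-wetting and holes PMMA-wetting, with bare oxide as a PMMA-wetting reference.

If the plug is real, try a near-neutral floor brush, shallower wells and a range of diameters, confirming any improvement by cross section. Meanwhile, an anisotropic oxygen etch may give usable pedestal masks, but it also consumes the carbon, and any alumina floor needs a brief BCl3 breakthrough.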